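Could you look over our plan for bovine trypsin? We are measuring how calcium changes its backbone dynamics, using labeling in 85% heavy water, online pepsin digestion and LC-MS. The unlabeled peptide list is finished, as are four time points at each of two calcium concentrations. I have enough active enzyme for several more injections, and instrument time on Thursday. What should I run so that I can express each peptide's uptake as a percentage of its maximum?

Ordinarily you would define the maximum by leaving the protein in deuterated denaturant for hours, but that assumes trypsin stops working instantly. A protease may digest itself even in 6 M guanidine, and even enzymes restricted to short substrates are not necessarily safe. Here you would lose peptides containing lysine or arginine, before the quench or pepsin could make any difference. On Thursday, run an inhibited control beside an uninhibited one.

First, block the active site while the trypsin is still folded. Try a 13-fold molar excess of a tight-binding inhibitor for 30 minutes at 25 °C, then assay for remaining activity. That dose is borrowed from a subnanomolar covalent inhibitor, and weaker reagents may need much more. Treat a matching portion with vehicle only. You need it because covalent modification can remove the catalytic serine peptide from its expected mass.

Next, bring each portion to 6 M deuterated guanidine in buffer with reductant, keeping deuterium at 85%. After roughly three hours at 25 °C, apply the same quench and analysis as for your calcium series. One suitable quench is pH 2.5 with 2 M guanidine and 20 mM DTT.

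Then inspect intensities against the unlabeled run. Self-digestion shows as losses that inhibitor prevents, in peptides with lysine, arginine or secondary cleavage sites. If both controls lose a peptide, consider residual activity, aggregation or changed pepsin digestion. A mock control in ordinary water, searched with no enzyme specificity, can locate the cuts. Centroids should agree wherever both controls contain a peptide.

Finally, compute 100 × (m − m0)/(mFD − m0), where m is the time point's centroid, m0 the unlabeled centroid and mFD the control's. Use the inhibited control for susceptible peptides and the vehicle control for the catalytic peptide, provided it survives. Leave anything lacking a control uncorrected, label it so, and compare it between calcium levels as usual.

This precaution rests on qualitative evidence from a different protease, so only your pair will tell you whether trypsin is affected.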